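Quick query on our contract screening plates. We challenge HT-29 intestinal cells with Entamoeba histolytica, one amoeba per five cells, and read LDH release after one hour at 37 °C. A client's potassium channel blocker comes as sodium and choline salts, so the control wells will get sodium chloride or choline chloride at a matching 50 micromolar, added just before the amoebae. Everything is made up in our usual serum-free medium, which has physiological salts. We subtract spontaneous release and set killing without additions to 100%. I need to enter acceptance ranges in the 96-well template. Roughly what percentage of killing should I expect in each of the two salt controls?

It helps to begin with how much you are adding compared with what is already there. A medium with physiological salts contains roughly 140 millimolar sodium and a similar, somewhat lower, amount of chloride. Your addition is 0.05 millimolar, so sodium chloride raises each by about 0.04%. Either salt adds about 0.1 milliosmole per litre to nearly 300. Those changes are too small to disturb cell volume, membrane voltage or amoebic attachment.

Choline deserves a closer look, because we tend to call it inert when cells actually transport it and use it to make membrane lipids. Fifty micromolar could be a substantial increase over the choline in your medium. Could that change killing? Choline can stimulate some acetylcholine receptors and obstruct some potassium channels, but those actions generally need hundreds of micromolar to millimolar concentrations. Extra nutrient is also unlikely to remodel either cell's membranes enough to matter within an hour. Replacing the medium's sodium with choline could have real effects, but here all the sodium stays in place.

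Now consider the readout. Neither salt at this concentration should affect LDH activity or its detection, or make HT-29 cells leak by themselves, so your usual subtraction remains valid. Amoebae vary in vigour from day to day, but setting the wells without additions to 100% largely removes that variation. Remember that this figure means the same killing as in those wells, however many cells actually died. What remains is ordinary scatter from pipetting and cell numbers.

Expect about 100% killing in both the sodium chloride and choline chloride controls, and enter 85 to 115% for each replicate mean. I am very confident that neither salt will have a meaningful effect, while the width of that range is a practical allowance for normal assay scatter.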